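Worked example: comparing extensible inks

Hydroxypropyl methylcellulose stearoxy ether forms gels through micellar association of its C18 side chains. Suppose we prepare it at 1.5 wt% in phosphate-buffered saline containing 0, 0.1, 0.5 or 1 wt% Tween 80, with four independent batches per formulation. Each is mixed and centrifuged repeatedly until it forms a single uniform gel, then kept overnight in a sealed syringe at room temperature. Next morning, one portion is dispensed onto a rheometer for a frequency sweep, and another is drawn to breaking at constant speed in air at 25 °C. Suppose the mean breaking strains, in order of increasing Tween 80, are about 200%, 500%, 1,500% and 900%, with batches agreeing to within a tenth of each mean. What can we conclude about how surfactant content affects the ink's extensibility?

Let's imagine our ranking turns out wrong even though the batches agreed and the frequency sweeps looked fine. The culprit would have to be repeatable and invisible to the rheometer, which points us to the draw in air. A thinning filament loses water, and a drying skin could keep it intact longer, flattering the inks that already stretch furthest.

How much could that do? At 1,500% strain, a uniform filament is sixteen times longer and a quarter as wide. If we start a few millimetres across, substantial drying takes roughly minutes or longer, against seconds to tens of seconds for a typical draw. Drying might prolong the final thin neck, but an ink must already be extensible to get there. It is unlikely to create a 7.5-fold gain or reverse 1,500% and 900%.

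Going back another step, could the gels separate overnight, so that we draw an unrepresentative portion? Associative polymers can expel water, but ours stayed uniform through centrifugation and were stored sealed. Sampling separated gels would also tend to scatter the results, and four batches agree within a tenth.

The trend also makes chemical sense. Moderate Tween forms mixed micelles with the C18 chains, plausibly letting junctions rearrange under load, while excess Tween spreads those chains among more micelles and reduces bridging.

We can conclude that, at this drawing speed and temperature, extensibility rises and then falls with Tween 80. The best tested level is 0.5 wt%, at about 7.5 times the surfactant-free breaking strain, although the exact optimum could lie on either side of it.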